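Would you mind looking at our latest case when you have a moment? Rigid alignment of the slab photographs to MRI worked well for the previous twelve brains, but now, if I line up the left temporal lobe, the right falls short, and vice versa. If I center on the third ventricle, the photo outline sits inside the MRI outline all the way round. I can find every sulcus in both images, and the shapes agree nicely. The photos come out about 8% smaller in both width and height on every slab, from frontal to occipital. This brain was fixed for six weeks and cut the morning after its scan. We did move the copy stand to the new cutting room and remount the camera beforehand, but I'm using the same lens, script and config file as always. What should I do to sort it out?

The likeliest cause is an outdated pixel size in your config file. If the remounted camera sits about 9% farther from the slabs, the old calibration would make everything about 8% too small, and rigid alignment cannot correct scale. Shrinkage is unlikely, since the brain was already well fixed when scanned and was cut the next morning.

1. Check the scale in an original photo from this case. Measure a long stretch of the ruler, ideally 100 mm, and divide millimeters by pixels. I would expect about 1.09 times the value in your config, allowing for any resizing the script does. Without a ruler, compare an object that appears in both old and new photos, or photograph one now at the height of the cut surface, provided the camera hasn't moved again.
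2. Put the measured value in a new config for this and later cases. Keep the old one for the previous twelve brains.
3. Regenerate any scaled images and rerun the rigid alignment from scratch. Both temporal lobes should now line up together. Check a frontal, a middle and an occipital slab. You shouldn't need to rephotograph anything.

If the ruler agrees with the old calibration, check that it was level with the cut surface and that the export resolution and script resizing are unchanged. Then measure a slab's width with calipers and compare it with the photo and the matching MRI plane. Whichever disagrees has the scale error, and if that is the MRI, look at the voxel sizes in its header.

If you can't recover the calibration, fit a single uniform scale factor shared by all slabs and record that it was estimated from the MRI. I would avoid free affine or nonlinear fitting here, since it would hide the error. For future cases, have the script take its scale from a ruler at cut-surface height in each session.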